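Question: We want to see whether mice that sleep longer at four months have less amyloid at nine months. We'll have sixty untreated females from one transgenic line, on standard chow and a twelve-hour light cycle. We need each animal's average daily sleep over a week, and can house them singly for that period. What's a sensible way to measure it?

Best answer: The convenient choice is a piezoelectric cage, which infers sleep from stillness and regular breathing. With any indirect score, ask whether some subjects have another reason to produce those signs, because they will appear to have more of whatever you're measuring.

That matters in drug comparisons. Piezo can overstate sleep more under doxepin than under another hypnotic, probably because sedated mice lie quietly awake. Equal piezo gains then can't establish equal duration without EEG/EMG.

But a drug-dependent error needs a drug, and your mice are untreated. Estimating total sleep in undrugged animals is a job for which piezo works well. Let them acclimatise to the cages, record for seven days with the same scoring settings throughout, and relate each mouse's daily mean to its later amyloid burden.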